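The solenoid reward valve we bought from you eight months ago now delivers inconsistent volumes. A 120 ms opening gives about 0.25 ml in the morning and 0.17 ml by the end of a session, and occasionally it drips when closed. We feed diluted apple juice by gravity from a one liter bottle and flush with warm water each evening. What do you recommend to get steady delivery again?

The likeliest cause is juice residue making the plunger stick and spoiling the seal, with a falling bottle level adding to the decline. Warm water alone leaves a film.

Flush with warm enzymatic detergent compatible with the valve's seals, typically at 1%, cycling the valve a few hundred times. Soak for 20 to 30 minutes with the power off, then rinse thoroughly. Repeat weekly, keep the evening flush, and use clear, filtered juice.

Next, check that the bottle is vented, because a developing vacuum could easily cost you a third of the flow. A Mariotte bottle will hold the pressure constant as it empties. Alternatively, mount a wide reservoir about a meter above the spout and recalibrate.

To separate the causes, weigh 100 pulses at the start and end of a session, taking 1 g as about 1 ml. Repeat after loosening the cap, then after refilling. Recovery at those steps points to venting or liquid level, respectively. If volume recovers only after cooling, check that the driver supplies the rated voltage and switches fully off. Purge bubbles first, as they cause both uneven drops and a brief dribble after closing.

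If it still drips continuously after cleaning, the seal or seat is probably damaged. Send us those weights and your order details so we can look at repair or replacement.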